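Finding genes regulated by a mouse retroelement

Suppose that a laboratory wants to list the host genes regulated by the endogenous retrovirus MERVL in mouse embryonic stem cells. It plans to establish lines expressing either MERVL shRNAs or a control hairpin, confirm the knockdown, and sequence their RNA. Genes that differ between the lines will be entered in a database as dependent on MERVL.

Such a list describes the effects of the shRNA treatment. Assigning it to one family takes more than a clean sequence search and a reduced target. In human THP1 cells, at least one hairpin pool against HML-2 meets both conditions and still lowers other retroviral families. Whether mouse stem cells behave this way is unknown, so the laboratory should check.

Choose about five other families expressed in the cells, including distant relatives of MERVL. Align and cluster each family's sequences, and place primers in the most conserved part of each cluster, making sure that they cannot amplify MERVL. Run RT-qPCR on three biological replicates of knockdown and control, with reactions lacking reverse transcriptase alongside.

Confidence intervals that exclude a meaningful loss establish specificity among the families tested. If any family declines, examine each hairpin alone, and replace one that lowers it when another silences MERVL equally well without doing so.

The database entry should name MERVL alone only if the other families hold steady. If they keep falling, deposit the list as the response to a knockdown of several families.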